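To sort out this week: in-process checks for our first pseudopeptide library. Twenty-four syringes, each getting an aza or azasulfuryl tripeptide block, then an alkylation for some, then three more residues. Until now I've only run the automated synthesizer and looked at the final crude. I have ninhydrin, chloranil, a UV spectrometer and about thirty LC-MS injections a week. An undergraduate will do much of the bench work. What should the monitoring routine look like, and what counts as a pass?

Use colour tests for ordinary couplings, and save LC-MS for the block and alkylation steps. Run two staggered sets of twelve, taking two syringes all the way through first.

1. Measure starting loading by Fmoc release at 301 nm, using duplicate 5 to 10 mg samples dried to constant weight. Duplicates should agree within 10%.

2. Test washed beads after each ordinary deprotection and coupling, using ninhydrin for primary amines and chloranil for secondary ones. A pass is strong colour after deprotection and colourless beads after coupling. Recouple once after a failure.

3. After the block, require a negative colour test before capping. If it carries Fmoc, look for at least 80% of the expected loading, corrected for added weight. Confirm one example of each block type by LC-MS, requiring intact product as the main peak. Terminal aza nitrogens give unreliable colours, so any coupling onto one also needs LC-MS.

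   Blocks with a central azasulfurylglycine should have Fmoc on the sulfonyl-bound hydrazide nitrogen and Alloc on the N-terminus. Remove that Fmoc after capping, before alkylation. Unprotected, they can break on activation and attach only their N-terminal residue, which still passes the colour test. Look for a mass below the unalkylated target by 94 Da plus the block's C-terminal residue. Blocks with a side chain on that nitrogen couple directly.

4. Check every alkylation by LC-MS, because colour tests cannot see it. Cleave 2 to 3 mg for an hour in 95:2.5:2.5 TFA, triisopropylsilane and water, evaporate, redissolve and filter. I'd pass a main peak of the right mass with under 10% starting material and under about 15% dialkylated product. Repeat incomplete reactions, but hold overalkylated ones, since more reagent makes them worse.

5. Test cleave each finished peptide. The right mass as the main peak, at roughly 50% purity or better at 214 nm, is reasonable for purification.

One set a week takes about four block checks, up to twelve alkylation checks and twelve finals, leaving at least two injections spare. If that gets tight, pool samples with distinct masses for identity checks.

Give the undergraduate a sheet for each syringe, with expected masses and a rule to stop and fetch you after two failures. Have them photograph tests beside positive and negative control beads, and supervise their first alkylation and cleavage. Keep a few milligrams of resin before each unusual step, so failures can be traced afterwards.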